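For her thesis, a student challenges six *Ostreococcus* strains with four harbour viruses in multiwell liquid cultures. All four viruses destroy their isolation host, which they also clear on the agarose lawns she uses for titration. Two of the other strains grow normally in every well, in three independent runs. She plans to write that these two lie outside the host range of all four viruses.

**1. Do her repeats and positive control justify that statement?**

No. Strains that survive in liquid can still clear in soft agarose, and repeating one format cannot reveal this. A highly susceptible isolation host tends to lyse either way. On less susceptible strains, liquid might overlook half the plate positives, although that rough figure comes from one algal system.

**2. What should she do next?**

She should test all six strains both ways, since lysis occasionally appears only in liquid. Lysates, starters, light and temperature must match. Lawns of exponentially growing cells in 0.15% agarose receive duplicate 3 µl spots and are read after seven days. Wells start at about 10^6 cells and 10^7 particles per ml, with fluorescence compared against controls for about fifteen days.

**3. How should she handle a strain that clears only on plates?**

She should repeat with serial dilutions. Concentrated lysate might clear cells without replicating, whereas separate plaques at high dilution indicate propagation. If the disagreement persists, she reports both results and calls the pair assay-dependent.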